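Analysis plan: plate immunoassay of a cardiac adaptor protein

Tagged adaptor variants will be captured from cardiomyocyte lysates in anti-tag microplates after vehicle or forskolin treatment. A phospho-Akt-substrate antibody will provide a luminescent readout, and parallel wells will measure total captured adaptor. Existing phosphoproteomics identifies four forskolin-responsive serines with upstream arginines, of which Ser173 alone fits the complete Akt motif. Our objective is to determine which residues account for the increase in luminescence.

The conventional analysis would compare wild type with S173A and treat any remaining luminescence as nonspecific. That could discard real phosphorylation, because the detection antibody can bind basic sites lacking the −5 arginine. A well sums all recognized sites, just as a blot band does. We therefore predict that S173A will remain inducible and that eliminating the response will require combined substitutions.

Candidates. All four serines will be included. We will record gaps in peptide coverage and make no numerical prediction from motif fit.

Constructs. Wild type, four single mutants, intermediate combinations and the quadruple mutant will each receive both treatments. Lysate without tagged adaptor will define the blank. Lysates will be denatured and diluted before capture to limit signal from binding partners.

Calculation. Within the linear range, R will be blank-corrected phospho-signal divided by blank-corrected total adaptor. For each independent cell preparation, retained fraction = (mutant R with forskolin − mutant R with vehicle) / (wild-type R with forskolin − wild-type R with vehicle).

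Interpretation. A combination that reduces induction to background will implicate that set, provided the protein retains basal partner binding in a separate native assay. Individual serines will then be restored to test their detection. If the quadruple mutant responds, we will search uncovered regions for further candidates. Residual signal in S173A will not count as evidence against Ser173 phosphorylation.

Confirmation. Each site will be examined on endogenous adaptor with a site-specific antibody validated against the corresponding mutant. Kinase identity will be tested independently with pathway agonists and PKA and Akt inhibitors, using established substrates as controls.

Limitations. Our prediction rests on a small amount of qualitative blotting evidence. We will check the key variants by immunoblot to confirm that the plate signal belongs to the adaptor.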